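Identical conditions favour whichever candidate is most at home in them. I've been reading about lung cells grown from stem cells, which are judged against cells taken from tissue. Give both the supporting fibroblasts that the tissue cells need, and the derived cells lose identity markers, so they seem a poorer match than they are. Any protocol built around one candidate could handicap another.

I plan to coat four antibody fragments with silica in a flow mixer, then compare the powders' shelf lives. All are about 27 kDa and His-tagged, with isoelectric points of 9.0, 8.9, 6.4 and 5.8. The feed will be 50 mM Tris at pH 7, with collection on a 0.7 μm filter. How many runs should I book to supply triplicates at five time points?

My count assumes that one feed serves four different proteins. Tris, like the fibroblasts, suits only part of the group, here the basic fragments. The other two might leave me nothing to store, however many runs I book.

In batch reactions, acidic and near-neutral proteins can yield essentially no powder in Tris, probably through weak attraction to anionic silica. Limited evidence shows nearly complete capture in 50 mM glycine at pH 7.4. For a flow mixer, both are only suspicions. I'll therefore book a pilot first, running each fragment at 1 mg/mL in both buffers, watching the pH and assaying filtrate and wash for escaped protein. Each fragment's better yield will set its number of runs.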